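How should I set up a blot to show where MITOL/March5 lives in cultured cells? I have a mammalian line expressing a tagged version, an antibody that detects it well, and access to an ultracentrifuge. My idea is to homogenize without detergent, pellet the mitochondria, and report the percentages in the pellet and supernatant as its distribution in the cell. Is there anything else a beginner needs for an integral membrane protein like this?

Accepted answer: The biggest issue is that MITOL may not stay in the membrane while you work. Its four transmembrane segments do not guarantee retention, and protein that looks mitochondrial under the microscope can give a substantial cytosolic band. Your percentages would then undercount the mitochondrial pool. There is no fixed correction factor.

One plausible culprit is p97/VCP, an ATPase that extracts MITOL from damaged mitochondria and may remain active after homogenization. A protease inhibitor cocktail will not stop it.

Make your lysis buffer with the p97 inhibitor NMS-873, trying 10 µM first. Dosing the culture beforehand would interfere with real relocation, so add it only at lysis. Process a twin sample with solvent alone, and move both along promptly on ice.

Spin out the nuclei, then centrifuge at 3,000 × g. This pellet is rich in mitochondria, with some peroxisomes. Centrifuge its supernatant at 100,000 × g for a peroxisome-rich pellet, which should contain very few mitochondria, and keep the liquid above it.

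Run the input and all three fractions so that each lane represents the same number of cells. Detect MITOL along with TOM20 for mitochondria, PMP70 for peroxisomes and LDH for cytosol. Make sure the fractions together account for the input, then calculate two values:

Released share = final supernatant / (both pellets + final supernatant)

Peroxisome-rich share = second pellet / both pellets

Less release with NMS-873 argues for detachment after lysis. If the samples agree, adjust the concentration and test whether waiting longer releases more. An absence of soluble TOM20 does not show that MITOL stayed attached.

Finally, image intact cells, preferably with an endogenous tag. Soluble MITOL can be real, as when its import receptor TOM70 is depleted.

This combination gives usable fractions, but how much the inhibitor itself contributes is unknown. The detachment is known from overexpressed, tagged MITOL, so test before extending it to other proteins.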